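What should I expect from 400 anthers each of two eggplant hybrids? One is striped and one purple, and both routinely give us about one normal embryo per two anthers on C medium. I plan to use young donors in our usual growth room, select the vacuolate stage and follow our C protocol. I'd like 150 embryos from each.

Best answer: Two genotypes on one inherited recipe raises the question of whether it suits both, since anything working far from its preferred conditions underperforms. Some RNA-making enzymes, for instance, look feeble in the customary alkaline buffer because they prefer mild acidity.

The eggplant version is a genotype that yields nothing but callus on C, yet can give embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. That trap needs a mismatch between plant and medium, and your routine yields rule it out for both hybrids.

Expect roughly 200 normal embryos apiece, with some batch variation. Your target needs about 300 anthers each, so 400 leaves a sensible margin. Keep C medium, as you should for any genotype that already responds well to it, and plate as planned.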